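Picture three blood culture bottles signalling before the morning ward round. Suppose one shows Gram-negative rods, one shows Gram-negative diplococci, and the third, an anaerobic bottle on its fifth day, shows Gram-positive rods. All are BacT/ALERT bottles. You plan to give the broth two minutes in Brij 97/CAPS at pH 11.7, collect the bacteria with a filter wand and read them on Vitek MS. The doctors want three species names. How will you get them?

You might bet on all three working, and especially on the Gram-positive rods, with their thick walls. This workflow does identify most species, including *Escherichia coli*, *Staphylococcus aureus* and *Enterococcus faecalis*. But it leaves *Cutibacterium acnes* unidentified, even with formic acid, in both patient and seeded bottles. It often misses *Neisseria meningitidis* too, which we know from seeded bottles. Two of your three Gram stains fit those organisms. And don't blame the database, because it identifies both from colonies.

Why does it happen? Perhaps the buffer breaks these bacteria open and their protein passes through the filter. Perhaps too few cells reach the spot, or intact *C. acnes* resists extraction on the plate. A gentler buffer would address only the first possibility, whereas growing colonies gets around them all.

So first, as you start the direct preparation, subculture untreated broth from every positive bottle. Include anaerobic plates, and work in a biosafety cabinet with anything that could be meningococcus. If you wait for a failure before plating, you only delay the answer.

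Second, run the direct method. Report the names it gives you, and record each blank as unresolved.

Third, identify the unresolved isolates from colonies, using the same instrument and database. This settles most failures, at a cost of 18–48 hours. Slow-growing *C. acnes* may need longer.

Results differ between labs, so check these two species wherever you end up working. Seed a few bottles containing blood, and compare the direct result with the colony result. Expect the colonies to identify, and where only they do, rely on them for that species.

This morning, then, phone through all three Gram stains, plate all three bottles and run the direct method. Give the doctors whichever names come back, and supply the rest from the plates.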